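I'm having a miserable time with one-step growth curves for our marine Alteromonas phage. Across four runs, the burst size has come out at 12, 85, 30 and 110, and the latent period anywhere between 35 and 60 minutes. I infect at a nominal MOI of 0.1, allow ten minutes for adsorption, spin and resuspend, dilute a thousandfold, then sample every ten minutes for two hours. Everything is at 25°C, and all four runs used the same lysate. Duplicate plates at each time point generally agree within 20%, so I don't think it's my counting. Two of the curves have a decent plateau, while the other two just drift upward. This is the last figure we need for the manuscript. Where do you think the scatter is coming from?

My best bet is variable adsorption, with leftover free phage distorting your starting count. Burst size depends on the number of infected cells, so dividing by input phage or an uncorrected baseline can give large errors despite good duplicates. Late adsorption and second rounds of infection would also explain the drifting curves, which can't give a reliable burst size.

Next time, adsorb for five minutes, wash twice, and immediately titre both total PFU and free phage in a 0.2 µm filtrate. The difference is your infected centres. Subtract the initial free phage from the plateau and divide by that difference. Dilute 10,000-fold into medium at 25°C, keeping a further tenfold dilution for late samples, and sample every five minutes through the rise.

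The other likely contributor is host physiology, which best explains the shifting latent period. Use the same medium batch, inoculum and aeration, and infect at a fixed early exponential OD, around 0.2. Plate for CFU and retitre the lysate to get the real MOI. Keep spins brief and at 25°C, and time everything from phage addition.

One pilot should separate these. High free phage after washing implicates carryover, while a clean baseline with shifted timing points to the cells. If adsorption is poor, concentrate the cells tenfold for that step. Then run three independent cultures for the figure.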